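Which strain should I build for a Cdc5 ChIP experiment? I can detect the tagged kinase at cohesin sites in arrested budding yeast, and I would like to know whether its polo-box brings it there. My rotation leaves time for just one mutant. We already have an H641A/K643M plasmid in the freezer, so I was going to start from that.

Build W517F/V518A/L530A, which disrupts the peptide-binding cleft and nearly abolishes recruitment. Your freezer allele changes only the phosphate pincer. Although that cripples peptide binding in vitro, expect half or more of the ChIP signal to survive, making docking look partly dispensable. Adding W517F to that plasmid would also work.

The cleft mutant cannot support growth, so keep a repressible wild-type copy and shut it off in G1 before releasing into a G2/M arrest. Check that protein levels match. This advice rests on Cdc5 and cohesin, so compare both allele types for other partners.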